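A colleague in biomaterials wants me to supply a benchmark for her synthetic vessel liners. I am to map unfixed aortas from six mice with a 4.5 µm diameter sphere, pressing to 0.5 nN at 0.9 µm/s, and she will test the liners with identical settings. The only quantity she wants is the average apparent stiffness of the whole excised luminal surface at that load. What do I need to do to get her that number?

The target is an average over the whole surface at one fixed load, and that settles how I treat the curves. Excised aorta can have patches with glycocalyx and patches depleted of it. Pooling them causes trouble when someone wants coat length from a brush fit, because depleted sites return short, stiff values and lost coverage then passes for thinning. My colleague is making no claim about the coat. Both kinds of patch are part of the surface she wants described, and each belongs in the mean in proportion to its area.

First, I'll calibrate the deflection sensitivity and spring constant, then mount each opened vessel flat under buffer. I'll record the temperature so that she can match it.

Second, I'll collect regular grids with 3 µm spacing at several locations chosen in advance, aiming for a few hundred curves per mouse. Even sampling gives me the area weighting, provided I don't favour fields that look attractive.

Third, I'll subtract each baseline and reject only technical failures, such as tissue slipping or a curve that never reaches 0.5 nN. A sound curve stays in however stiff it is.

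Fourth, I'll locate first contact by one consistent rule and calculate the indentation δ at 0.5 nN as piezo travel beyond contact minus cantilever deflection. Rearranging the Hertz relation gives the apparent modulus, E = 9F/(16√R δ^(3/2)), with F = 0.5 nN and R = 2.25 µm. She will need the same contact rule and formula for the liners.

Fifth, I'll average E within each mouse, then calculate the mean and standard deviation across the six animals.

I'll keep every valid curve in that calculation and send her the pooled value, labelled as apparent surface stiffness for this probe, speed and load.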